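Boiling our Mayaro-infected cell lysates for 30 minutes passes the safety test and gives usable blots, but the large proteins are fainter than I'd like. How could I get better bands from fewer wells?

The long boil is probably responsible, since prolonged heating aggregates and fragments large proteins. It is also your validated inactivation step, and even SDS can't be assumed to inactivate infected cells without heat, so I'd keep it for now and recover signal downstream.

Use a 3 to 8% Tris-acetate gel with narrow lanes, adding fresh reducing agent before loading. Wet transfer to 0.45 µm PVDF overnight at 25 to 30 V in the cold, with 10% methanol and 0.02 to 0.05% SDS. Follow with an overnight primary incubation and a high-sensitivity substrate.

Stain the gel afterwards to locate the loss. Large bands left behind mean poor transfer, material in the wells suggests aggregation, and a downward smear on the blot suggests fragmentation.

To see whether gentler heating is worth pursuing, split an uninfected lysate and compare your boil with 95°C for 5 minutes and 70°C for 10 minutes in LDS buffer. These are protein quality comparisons, so any winner needs inactivation validation on infected cells and biosafety approval before routine use.

To use fewer wells, try lysing in about 100 µL per six-well plate well, aiming for 20 to 30 µg per lane. That raises the virus and protein load relative to detergent, so check that your validation covers it, or test it together with the new heating step.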